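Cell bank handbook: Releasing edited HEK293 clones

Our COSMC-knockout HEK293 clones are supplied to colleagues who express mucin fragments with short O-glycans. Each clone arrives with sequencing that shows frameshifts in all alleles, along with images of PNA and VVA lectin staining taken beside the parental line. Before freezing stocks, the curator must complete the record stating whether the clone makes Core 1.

Frameshifts cannot settle this entry. COSMC2, long considered a pseudogene, appears to chaperone the synthase C1GALT1 inefficiently, so complete knockouts may retain Core 1.

1. Treat parent, clone and a HEK293 C1GALT1 knockout with neuraminidase, because sialic acid masks Core 1. The synthase knockout matters most, since it defines binding unrelated to Core 1.
2. Stain with PNA and VVA, including no-lectin and sugar-competition controls. Competition establishes only carbohydrate dependence, and bright VVA cannot prove complete truncation.
3. Use flow cytometry or longer matched exposures, because parental settings can hide weak staining. Rare, fully bright cells suggest a mixed culture.
4. Calculate (clone − background) / (parent − background), using the synthase knockout as background. This gives relative PNA binding; quantifying the glycans requires mass spectrometry.
5. If widespread signal remains, disrupt COSMC2 with guides and primers that distinguish it from COSMC. Compensation rests on lectin evidence from few lines, so check whether the signal disappears in ours.
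6. Enter "strongly reduced" unless absence is verified. Colleagues needing no Core 1 should receive a verified C1GALT1 or double-chaperone knockout.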